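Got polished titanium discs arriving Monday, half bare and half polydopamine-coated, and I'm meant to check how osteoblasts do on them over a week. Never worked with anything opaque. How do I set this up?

Treat it as ordinary culture, with fluorescence imaging from the cell side and plastic wells alongside so you can watch growth. For each surface, allow three discs for a viability assay, three per imaging time (6 hours and days 1, 3 and 7) and a cell-free blank, then repeat with fresh cells if supplies allow.

Unless they arrive sterile, soak all discs in 70% ethanol for 30 minutes and rinse three times in PBS. Avoid autoclaving, which may alter the coating. Place them face up in a 24-well plate if they fit, and seed about 10,000 cells/cm² in a drop covering the top. After two hours, top up to 1 mL. Move them to fresh wells the next day to leave behind cells on the plastic, and feed every two to three days.

Follow the same discs with 10% alamarBlue for two to three hours, reading the liquid in a separate plate. Polydopamine can interfere with the dye, so use matching blanks and confirm with nuclear counts.

For those, fix in 4% paraformaldehyde, permeabilise and stain with DAPI and phalloidin. Image five fields per disc on an upright microscope, or face down in PBS on a glass-bottomed dish with an inverted one. Polydopamine can dim fluorescence, so compare counts and spreading rather than brightness.

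A heavy polydopamine coating can improve attachment yet slow division, so coated discs may lead at 6 hours and trail by day 3 without being toxic. Results differ between labs, so check your counts over time, and add Ki67 staining if they lag.

Mark the undersides on arrival, because flipped discs are hard to spot.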